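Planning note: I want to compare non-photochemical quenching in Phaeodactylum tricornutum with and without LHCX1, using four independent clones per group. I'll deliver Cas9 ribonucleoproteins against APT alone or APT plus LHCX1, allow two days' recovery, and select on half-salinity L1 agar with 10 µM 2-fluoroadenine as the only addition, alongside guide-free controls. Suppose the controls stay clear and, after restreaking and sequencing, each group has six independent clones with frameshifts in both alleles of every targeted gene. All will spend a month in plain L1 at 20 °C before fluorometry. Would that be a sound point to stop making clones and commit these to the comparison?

The first question is whether the selection gives me what I think it does. APT converts 2-fluoroadenine into a toxic nucleotide, so losing both copies confers resistance. Clear guide-free controls argue against background escape, and the sequenced frameshifts establish the genotypes directly. Whether two days was the ideal recovery period no longer matters once I have the clones.

Could the lack of adenine in the plates or in L1 starve them? APT is a salvage enzyme, and the cells retain de novo purine synthesis, so they should not need a supplement. Their growth through selection and restreaking bears that out. Any subtler metabolic cost is shared by both groups, because my comparison strain is also an APT knockout that went through the same delivery and selection.

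Primary colonies can be mosaic, and a large deletion can hide an allele from PCR. Here, though, the clones have been restreaked and both alleles are accounted for. Ribonucleoproteins also leave no Cas9 gene behind to continue editing. Off-target mutations or delivery damage could affect an individual line, but are unlikely to recur across four independent ones. A guide that also cut another LHCX gene would be a shared problem, but that is a matter of ordinary guide design, and nothing here suggests it. A frameshift can occasionally leave some function, yet independent biallelic lesions make that a small threat to the whole comparison.

Lingering effects of the analogue or of half salinity should be gone after a month of growth in plain L1, which allows many divisions under common conditions. Other LHCX proteins may supply some residual quenching, but that would be part of the phenotype I am measuring, and more clones would not change it.

Six verified clones per group give me the four I need and two spares. I see little risk that further clone making would remove, so I would stop there and commit them to the comparison as planned.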